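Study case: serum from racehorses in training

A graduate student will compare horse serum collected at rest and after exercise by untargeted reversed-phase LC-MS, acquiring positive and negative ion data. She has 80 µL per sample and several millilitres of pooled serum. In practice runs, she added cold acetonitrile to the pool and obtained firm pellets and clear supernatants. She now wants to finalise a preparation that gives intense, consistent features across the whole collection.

Question 1. What should she change, given that protein removal already works?

Answer. She should bring the serum to 1% (v/v) formic acid before adding acetonitrile. A clear supernatant says little about metabolite recovery. Hydrophobic molecules may be trapped in the pellet on carrier proteins, and acid probably releases them, though that is not established. The improvement sets in near 1%, with no extra return up to 5%. Timing is equally important, as acid added to a completed extract or to the mobile phase does not bring the signal back. Acidified acetonitrile works, but a little less reproducibly.

Question 2. How should she prepare each tube?

Answer. The acid volume equals the sample volume divided by one less than the stock percentage. With 10% aqueous formic acid, that is 80/9, or 8.9 µL. She adds this to thawed serum, vortexes for 30 seconds, and holds it on ice for a brief time that never varies. Next she adds four volumes of cold acetonitrile, about 355 µL, and vortexes for another 30 seconds. She chills it for 30 minutes, spins at 16,000 × g for 15 minutes at 4 °C, and transfers the supernatant. The ratio, times and spin are ordinary defaults. Blanks and pooled controls go through every step.

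Question 3. How can she tell whether it helps her samples?

Answer. Evidence across laboratories is lacking, so she runs at least five treated and five untreated pool extractions in each polarity. For every feature, she computes percentage variation as 100 × standard deviation/mean. She accepts the change if intensities increase, more features come under the 30% and 5% marks, and her important analytes hold up. Signal should improve in both modes and agreement mainly in positive mode. Slightly fewer total features is no reason to reject it. Very polar or acid-labile targets need their own validation, as glycine and phenylalanine, for example, can decline. She then uses a single procedure for every horse.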